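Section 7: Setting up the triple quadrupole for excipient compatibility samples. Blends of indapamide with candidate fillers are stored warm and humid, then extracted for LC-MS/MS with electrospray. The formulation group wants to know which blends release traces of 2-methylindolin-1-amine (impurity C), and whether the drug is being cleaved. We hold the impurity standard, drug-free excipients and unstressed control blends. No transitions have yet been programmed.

The choice of precursor matters most. This amine oxidises easily and may enter the first quadrupole mainly as [M+H−2H]⁺. If you automatically select [M+H]⁺, you may discard most of the signal, and reprocessing cannot recover it.

1. List both positive ions. Subtracting 2.01565 from the protonated mass gives 147.0917 alongside 149.1073. Begin with 147.1 as the main precursor and 149.1 as backup evidence, since the lighter ion is likely to be stronger.

2. Run freshly prepared standard through the column in full scan under gentle conditions. The preference for 147 rests on one compound on a Q-TOF, so your own source must confirm it.

3. Collect product ion spectra and build separate transitions for each precursor, so that each can be judged independently.

4. Spike excipient extracts and select the transition with the highest reproducible signal-to-noise, because background can cancel an advantage in intensity. Do not demand the weak precursor near the detection limit, as that would reject real positives.

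5. Identify by retention time, running 2-methylindol-1-amine as well if available. This oxidation product has a protonated formula identical to the 147 ion and may share its fragments. Superimposable 147 and 149 peaks point to oxidation after the column. A 147 peak elsewhere points to a different substance in the extract.

6. Track response and the ratio of the two signals across calibration levels, excipients and run order. A changing extent of oxidation could otherwise masquerade as a difference between blends.

7. When no amine appears, scan for further oxidation products, including m/z 145.1, and use negative mode for 4-chloro-3-sulfamoylbenzoic acid at 234.0. Set what you find against the loss of indapamide relative to the controls, because the amine can disappear after cleavage has occurred.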